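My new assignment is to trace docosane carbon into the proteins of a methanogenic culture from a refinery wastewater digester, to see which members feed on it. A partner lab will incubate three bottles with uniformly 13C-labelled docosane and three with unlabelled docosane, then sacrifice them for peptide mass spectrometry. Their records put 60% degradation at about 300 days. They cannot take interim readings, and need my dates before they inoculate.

What I need is labelled biomass and a reference that has eaten the same share of its wax. Asking for everything on day 300 may not give me that. Methanogenic growth on fully labelled hexadecane can run many weeks behind, even though the textbook carbon isotope effect is tiny. Nobody knows why, and extending it to docosane is my precaution, but a premature harvest could leave few labelled peptides after ten months of waiting.

I will trade replicates for coverage. The references get 0.9, 1 and 1.15 times the usual duration, meaning days 270, 300 and 345. The labelled bottles need a later, broader spread of 1.05, 1.4 and 1.7 times, meaning days 315, 420 and 510. Day 315 is my insurance against there being no slowdown.

I will ask for residual docosane in each bottle before protein extraction, calculate the fraction consumed, and pair samples on that number. Any exhausted bottle needs caution, because cross-feeders may be labelled too. These measurements will also tell me whether to stagger next time.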